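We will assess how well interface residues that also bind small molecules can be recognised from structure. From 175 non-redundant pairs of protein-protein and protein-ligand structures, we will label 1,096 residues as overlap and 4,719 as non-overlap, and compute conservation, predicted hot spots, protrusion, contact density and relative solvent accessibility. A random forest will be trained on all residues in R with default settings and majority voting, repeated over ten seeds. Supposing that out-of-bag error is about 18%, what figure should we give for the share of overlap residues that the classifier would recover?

An error of 18% might suggest that we recover 82% of overlap residues, but it averages over two very unequal classes. Overlap residues make up 1,096 of 5,815, or 18.8%, so a classifier that called everything non-overlap would have almost the same error while recovering none. A default forest with majority voting will favour the larger class wherever the features fail to separate the two, and all ten seeds will share that tendency.

An 18% error corresponds to roughly 1,050 mistakes, only about 50 fewer than we would make by never predicting overlap. Correct overlap calls therefore outnumber false ones by only about 50. If, for illustration, 55–65% of the overlap calls were right, we would be recovering roughly 110–270 residues, or 10–25% of the class. Recovering 82% would require about 850 false positives, meaning that the forest called overlap for 30% of all residues, which is implausible with these settings.

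We will therefore read sensitivity directly from the out-of-bag confusion matrix and report precision beside it. We will also train with equal numbers drawn from each class for every tree, evaluating on held-out structure pairs, to see how much recovery the features allow and at what cost in false positives.

We should give no recovery figure from the overall error alone. For the forest as planned, the share is likely to be low, very roughly 10–25%, and far below 82%.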